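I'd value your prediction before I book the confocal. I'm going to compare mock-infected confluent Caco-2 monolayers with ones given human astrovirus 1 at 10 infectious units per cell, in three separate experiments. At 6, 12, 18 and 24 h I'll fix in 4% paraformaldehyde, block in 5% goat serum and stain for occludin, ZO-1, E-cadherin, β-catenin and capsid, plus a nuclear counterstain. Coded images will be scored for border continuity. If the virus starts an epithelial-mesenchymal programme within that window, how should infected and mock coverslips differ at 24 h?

Let's ask what separates our two coverslips besides the proposed programme. One possibility is death, since dying cells lose their junctions too. Ten infectious units per cell should expose nearly the whole monolayer at once, and the mock cannot cancel that damage. But to explain widespread border loss, death would have to be widespread by 24 h. Astrovirus is not strongly lytic in Caco-2 cells this early, and substantial death is more of a concern later. Our nuclear stain also gives us a check, because we would see condensed or fragmented nuclei, reduced density and holes. That explanation is unlikely here.

The other difference could be the inoculum. Astrovirus is usually activated with trypsin, which can itself disturb junctions. With the same trypsin and serum handling in the mock, that effect should largely cancel. Protease damage should also be evident early, whereas a cellular programme should build over our time course.

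So, if the programme starts within this window, we expect the 24 h mock to show a continuous honeycomb of occludin and ZO-1, with E-cadherin and β-catenin sharply outlining the cells and no capsid signal. Infected coverslips should show widespread capsid staining in a largely attached sheet with intact nuclei, but lower continuity scores. Occludin and ZO-1 should be fragmented or displaced from the borders, E-cadherin weaker or internalised, and β-catenin more cytoplasmic. Tight-junction changes will probably appear first. We need not see obvious nuclear β-catenin or spindle-shaped cells this soon. Matched z-stacks will keep a change in cell height from looking like a broken border. That pattern would be consistent with an early epithelial-mesenchymal transition, although naming it as such would need a mesenchymal marker such as vimentin or Snail. The comparison is worth booking as planned.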